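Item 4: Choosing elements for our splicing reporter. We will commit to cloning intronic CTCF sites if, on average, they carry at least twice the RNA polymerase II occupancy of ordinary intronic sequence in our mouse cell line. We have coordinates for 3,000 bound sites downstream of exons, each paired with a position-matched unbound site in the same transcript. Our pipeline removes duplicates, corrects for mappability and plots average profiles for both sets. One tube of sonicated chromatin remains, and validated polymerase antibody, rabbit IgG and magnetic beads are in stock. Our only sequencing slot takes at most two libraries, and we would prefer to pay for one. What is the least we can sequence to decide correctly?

The attraction of a single polymerase library is that the comparison seems to carry its own control. Pairing within transcripts accounts for expression and nearly all copy-number variation, position matching handles polymerase gradients along genes, and 3,000 pairs make sampling noise small. Duplicates and mappability are already covered.

What remains assumed is that bound and unbound sites contribute equally to the chromatin before any antibody is added. There is good reason to doubt that. CTCF occupies a nucleosome-depleted gap between ordered nucleosomes, and such DNA can shear more readily into soluble fragments of library size. Polymerase is sparse in most introns, so much of the signal there may be background that follows fragment abundance. A shearing advantage could therefore lift a modest enrichment past twofold. It would align with every bound site, so averaging would make it look more convincing, and mappability correction would leave it untouched. That justifies a second library.

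IgG has a claim on that place because it reports nonspecific capture. However, it recovers little DNA and makes an unstable denominator, and extra stickiness at these sites is more speculative than their unusual chromatin structure. Input measures fragment representation directly and costs only a small part of the remaining tube. Residual uniform background would pull the corrected ratio towards one, making a pass conservative.

Sequence two libraries, polymerase ChIP and input, removing about 5% of the chromatin for input before adding antibody. Sum reads in identical, predefined windows, and clone only if ChIP over input at bound sites is at least twice that at the paired unbound sites. Shearing bias is an unmeasured risk in your sample, but I am fairly confident that it makes one library inadequate for a twofold decision.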